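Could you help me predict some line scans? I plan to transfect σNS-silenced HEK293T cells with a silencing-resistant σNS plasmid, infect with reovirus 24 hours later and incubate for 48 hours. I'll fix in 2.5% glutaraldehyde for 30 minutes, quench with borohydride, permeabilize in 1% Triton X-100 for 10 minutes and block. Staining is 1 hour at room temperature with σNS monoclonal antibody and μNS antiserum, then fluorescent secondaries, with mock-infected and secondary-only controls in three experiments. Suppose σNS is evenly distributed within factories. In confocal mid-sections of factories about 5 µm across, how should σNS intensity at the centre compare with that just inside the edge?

A line scan reports where antibody has bound, so a flat profile requires equal access throughout the factory. Factories are dense assemblies of protein and RNA, and 30 minutes in 2.5% glutaraldehyde will crosslink them into a tight mesh. Triton opens membranes and borohydride reduces autofluorescence, but neither loosens that mesh. IgG must then penetrate about 2.5 µm in an hour while abundant σNS near the surface captures it, and the secondary faces the same barrier. A confocal section is thin enough to reveal the resulting gradient.

Your mock and secondary-only controls cannot detect this, and μNS staining may suffer in the same way. To check the interior, compare brief paraformaldehyde fixation, or label thawed cryosections, which expose the core directly.

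Provided the epitope survives fixation, expect the centre to be dimmer than the region just inside the edge, although the ratio cannot be predicted. Your scans will probably show two peaks with a central dip, even though σNS is evenly distributed.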